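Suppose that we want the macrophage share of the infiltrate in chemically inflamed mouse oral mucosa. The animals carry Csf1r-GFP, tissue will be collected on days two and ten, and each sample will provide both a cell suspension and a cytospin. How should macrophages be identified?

Any routine definition will be borrowed from other settings. Cells absent from its original validation may satisfy it, and be counted under the wrong name. In fly larvae, a genetic tool meant for GABA-releasing neurons also targets insulin-producing cells, whose effects on growth can then be misattributed.

Here the reporter might similarly exaggerate the macrophage share. In virus-infected skin, Ly6G+ cells of probably non-monocyte origin accumulate after monocytes while displaying GFP, F4/80, CD68 and mononuclear morphology. Mucosa may or may not contain them, but those features cannot settle identity, even on day ten.

Stain Ly6C and Ly6G (clone 1A8) on both days, dividing CD11b+ singlets before examining macrophage markers. Take 100% minus the Ly6G+ percentage as the maximum monocyte/macrophage share, and examine ambiguous subsets in separate CX3CR1 reporter mice.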